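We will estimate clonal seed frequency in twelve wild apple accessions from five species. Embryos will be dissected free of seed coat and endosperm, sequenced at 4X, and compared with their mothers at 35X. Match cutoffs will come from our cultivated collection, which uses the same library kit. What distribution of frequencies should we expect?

Review: Maternal tissue making sexual embryos look clonal is the obvious worry, but the dissection deals with it. My concern is that one group supplies the pass mark for others. Such a rule concentrates its errors in whichever true cases least resemble that group. Counting only visible mammary organoids, for instance, misses progenitors that make small clones, so a whole population seems poor in progenitors.

Here an unusual accession could lose all her clones to the outcrossed category. Expect any such frequency to be too low, perhaps zero, suggesting a species difference that does not exist.

For unexplained reasons, certain apple genotypes match even themselves poorly at low coverage, and sharing ploidy, depth and kit with normal relatives is no protection. Please run one to three replicates of each mother's DNA at 4X beside her embryos. Plot their scores by mother before pooling, and fit separate cutoffs for any low group before interpreting its embryos.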